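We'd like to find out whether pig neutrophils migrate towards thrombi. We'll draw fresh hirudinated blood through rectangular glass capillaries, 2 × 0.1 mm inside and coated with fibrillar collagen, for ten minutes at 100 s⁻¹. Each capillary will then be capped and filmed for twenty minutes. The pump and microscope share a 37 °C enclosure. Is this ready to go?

Chilling would be most people's first concern, but your shared enclosure takes care of that.

What catches my eye is that an open, continuously fed system becomes a sealed one for the measurement. Gradients that exist because material keeps arriving and leaving tend to flatten after sealing, although the specimen looks the same.

Capping ends both platelet delivery and the current, which together probably create attractant plumes behind thrombi. In human blood, stopping flow makes neutrophils slower and abolishes their upstream preference. I can only suspect the same in pigs, but you could end up reporting a species difference that the caps produced.

Before running it, arrange to film with the capillary connected and whole blood still feeding the thrombi. Add 1 µM DiOC6 and 2 µg/mL Hoechst to the blood, maintain 20 µL/min, and record from minute ten to minute thirty. Allow 0.6 mL plus tubing volume. Cap a second capillary from the same animal for comparison. If pig cells share the human requirement, they should move faster and favour upstream in the perfused one.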